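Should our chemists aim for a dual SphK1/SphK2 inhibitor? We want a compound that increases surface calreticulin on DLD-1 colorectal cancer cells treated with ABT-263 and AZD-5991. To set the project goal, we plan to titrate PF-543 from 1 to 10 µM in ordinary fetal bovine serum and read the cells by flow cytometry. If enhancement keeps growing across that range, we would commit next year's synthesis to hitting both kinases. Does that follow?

No, because every dose on that curve lies above the range in which PF-543 singles out SphK1. Enhancement does keep growing at micromolar doses in ordinary serum. Yet with your cells and drug pair in delipidated serum, a mere 100 nM adds around 40% to induced calreticulin. SphK1 inhibition is probably sufficient, so you could spend a year building in activity you don't need.

Whether 100 nM also works in ordinary serum remains open, so compare them. Grow the cells for 24 hours, rinse, and feed 5% ordinary or delipidated serum of the same lot. Start from 0.25 µM ABT-263 and 0.125 µM AZD-5991 in the delipidated medium, and match that submaximal response in the other. Apply vehicle, 100 nM or 5 µM PF-543, with and without the pair, for 20–24 hours. Express each combination as a ratio to the pair alone in its own medium.

Use delipidated serum afterward only if the low dose needs it. Knock down the kinases separately, looking for the loss that reproduces the enhancement and makes PF-543 nearly redundant. Set the chemistry goal from that result, and test plasma activity separately before choosing animal doses.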